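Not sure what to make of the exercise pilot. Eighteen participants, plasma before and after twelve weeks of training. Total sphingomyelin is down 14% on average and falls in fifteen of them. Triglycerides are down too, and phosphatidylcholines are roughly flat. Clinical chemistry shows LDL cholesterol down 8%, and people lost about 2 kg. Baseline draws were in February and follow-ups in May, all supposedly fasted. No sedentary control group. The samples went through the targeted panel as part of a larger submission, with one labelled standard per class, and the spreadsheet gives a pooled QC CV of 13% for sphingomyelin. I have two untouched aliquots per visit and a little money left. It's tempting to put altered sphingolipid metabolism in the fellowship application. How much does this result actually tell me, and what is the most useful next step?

The fall is suggestive, but it doesn't establish altered sphingolipid metabolism. LDL carries much of plasma sphingomyelin, so lower LDL could explain a good part. Without controls, training is inseparable from season, diet and weight loss. Random error at 13% CV averages down across eighteen people, but batch bias doesn't. Sphingomyelin calibration can drift over a multi-day run despite a labelled standard.

1. Ask the facility for extraction batches, run order, calibration slopes and individual QC values, checking whether visits were separated. If slopes drifted, have them requantify against the curve nearest in time and recheck the QCs.
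2. If visits were separated, or QCs still drift, rerun one aliquot per visit in one batch beside a fresh curve, with pairs adjacent and visit order randomised. Keep the other.
3. Compare individual sphingomyelin and LDL changes. If the original run was sound, spend the money on apoB.

For the fellowship, describe a preliminary decrease in plasma sphingomyelin that motivates a controlled study.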